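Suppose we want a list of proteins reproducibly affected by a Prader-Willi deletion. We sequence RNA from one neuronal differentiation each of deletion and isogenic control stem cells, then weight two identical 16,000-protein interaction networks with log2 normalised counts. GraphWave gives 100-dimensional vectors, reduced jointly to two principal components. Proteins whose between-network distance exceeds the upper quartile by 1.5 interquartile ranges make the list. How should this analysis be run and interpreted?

I first ask what the differentiation does besides making neurons. Each run also sets their maturity, subtype mixture and glial content, and these can shift hundreds or thousands of transcripts even within one cell line. With one culture per genotype, all of that is inseparable from the deletion. Isogenic cells control the inherited background, but not this variation, which could readily match or exceed the deletion's downstream effects.

Next I look at the cutoff, which seems like a significance test but only compares proteins with one another. Distances are non-negative and usually right-skewed, so noise alone will exceed it. For a roughly exponential distribution, about 5% would pass, or around 800 of 16,000 proteins. Two control differentiations could therefore give a list as long as the real comparison.

The weighting and embedding also do more than carry the signal. Logarithms magnify fluctuations in low counts, and one noisy gene alters every edge it touches, so its neighbours can move together and resemble a pathway. Proteins with few connections may be especially sensitive. GraphWave will return the same list from the same data, but that says nothing about a second culture.

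As planned, I would interpret the output only as network differences between these two cultures. To get a reproducible list, I would run roughly four to six independent differentiations per genotype, paired by batch and ideally spanning several clones, and check cell composition and loss of the deleted transcripts. I would filter low counts, keep weights non-negative, and embed every sample with identical settings and one shared projection. Each protein's between-genotype distance should then be judged against its own within-genotype distances, with false discovery control, and the shift should recur in held-out differentiations. Even those hits would be changes in RNA-weighted network context, needing protein measurements before I called the proteins themselves affected.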